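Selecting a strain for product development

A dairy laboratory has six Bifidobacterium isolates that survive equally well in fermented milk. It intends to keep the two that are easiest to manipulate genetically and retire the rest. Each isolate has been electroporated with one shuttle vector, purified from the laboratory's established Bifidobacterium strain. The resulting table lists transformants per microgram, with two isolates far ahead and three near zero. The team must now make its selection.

Such a ranking may reflect compatibility with the donor more than ease of manipulation. Foreign methylation, even from the same species, can depress transformation below the level obtained with unmethylated DNA, so a useful isolate may appear intractable. Before retiring any, repeat the measurements with vector purified from dam⁻ dcm⁻ E. coli. Express efficiency as colonies ÷ (micrograms × fraction plated). Retain the original source only for recipients in which it proves compatible. The frequency of this penalty is poorly established, and running both preparations side by side reveals which isolates are affected.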